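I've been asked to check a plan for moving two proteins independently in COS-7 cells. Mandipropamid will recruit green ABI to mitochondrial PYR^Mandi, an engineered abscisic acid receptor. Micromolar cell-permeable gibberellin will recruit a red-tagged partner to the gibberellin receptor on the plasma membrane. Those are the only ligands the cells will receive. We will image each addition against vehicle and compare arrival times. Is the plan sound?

I remember that PYR^Mandi responds weakly to micromolar cell-permeable abscisic acid, which matters when that ligand is supposed to control a separate switch in the same cell. Our second ligand, though, is gibberellin. Nobody is adding abscisic acid, so that leak cannot arise. The gibberellin system uses a different receptor and partner, and it shows no detectable cross-talk with the mandipropamid system. I therefore have no reason to cut its dose on this account. The plan is sound, and I'll run it with the vehicle controls as written.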